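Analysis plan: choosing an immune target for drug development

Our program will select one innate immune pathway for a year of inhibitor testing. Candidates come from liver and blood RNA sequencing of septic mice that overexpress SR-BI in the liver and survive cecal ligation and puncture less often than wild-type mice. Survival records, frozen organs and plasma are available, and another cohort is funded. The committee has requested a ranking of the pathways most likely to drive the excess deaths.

Ranking will wait, because these signatures could reflect steroid deficiency. Liver overexpression can almost empty adrenals that barely express the transgene. Since evidence is limited, we will compare cortical Oil Red O area and septic corticosterone between our genotypes.

The new cohort will assign both genotypes to methylprednisolone plus fludrocortisone or to vehicle. Rescue will be judged against each genotype's own vehicle arm, as harming controls also narrows a gap. If overexpressers benefit and show both deficits, we will prioritize pathways that remain abnormal after replacement. Otherwise, the existing candidates will be ranked as hypotheses.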